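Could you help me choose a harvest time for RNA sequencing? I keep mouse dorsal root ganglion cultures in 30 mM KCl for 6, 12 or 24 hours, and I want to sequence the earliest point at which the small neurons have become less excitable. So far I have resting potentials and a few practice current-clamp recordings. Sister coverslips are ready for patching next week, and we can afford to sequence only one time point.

Most people would find the smallest square pulse that evokes a spike and harvest when that value rises. It may never rise. A sudden pulse can trigger one spike before sodium channels inactivate, even with reduced sodium current, so you could pass over the right time. Slowly rising current is probably more revealing because channels must stay available throughout.

Patch each time point and matched controls within an hour of washout, holding at −60 mV. In every neuron:

1. Deliver 1 s ramps, adding 10 pA to the peak each sweep, until firing is reliable or you reach 1 nA.
2. Find step rheobase, the minimum effective current, using 1 s pulses in 10 pA increments.
3. Count spikes at one, two, three and four times that current.

Choose your harvest from ramp rheobase and the fraction firing to ramps, comparing fractions by Fisher's exact test. Cells that spike only to steps belong in the analysis, censored at 1 nA. The early time course is uncertain, so confirm your choice in a fresh culture before sequencing.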